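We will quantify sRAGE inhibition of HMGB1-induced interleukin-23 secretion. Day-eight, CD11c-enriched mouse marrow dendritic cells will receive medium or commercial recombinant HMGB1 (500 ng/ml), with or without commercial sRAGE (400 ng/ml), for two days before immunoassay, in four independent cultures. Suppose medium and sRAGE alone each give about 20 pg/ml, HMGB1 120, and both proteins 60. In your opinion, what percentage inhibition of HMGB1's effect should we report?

The usual percentage inhibition calculation comes from assays with a defined agonist and an inhibitor that leaves the baseline alone. Your dendritic cells secrete some IL-23 unprompted, so that must be subtracted, but sRAGE alone leaves it at 20 pg/ml. One baseline therefore serves for both conditions. Its stability also argues against the substantial toxicity or assay interference needed to produce a fall this large.

The property less assured here is a pure agonist. Recombinant HMGB1 can carry endotoxin or bacterial nucleic acids, to which these cells are sensitive. If contaminants drove much of the response, that would change what you attribute it to, although the measured inhibition of this preparation would stay the same. Nothing in your numbers points to that, and with a low-endotoxin grade it is unlikely to dominate, so check the lot certificate.

HMGB1 adds 100 pg/ml above baseline without sRAGE and 40 pg/ml with it, giving 100 × (1 − 40/100). I would report about 60% inhibition of HMGB1-induced IL-23 secretion at 400 ng/ml sRAGE, calculated within each culture and then averaged across the four. The 50% obtained by comparing 60 directly with 120 describes total secretion, including the background.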